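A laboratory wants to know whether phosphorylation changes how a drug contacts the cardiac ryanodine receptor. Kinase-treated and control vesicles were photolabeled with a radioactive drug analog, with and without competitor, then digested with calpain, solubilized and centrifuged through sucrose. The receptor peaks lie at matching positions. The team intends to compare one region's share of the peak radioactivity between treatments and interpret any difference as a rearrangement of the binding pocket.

Counts reach a peak lane through two events: the probe attaches to a region, and that region remains with the complex after cleavage and solubilization.

Let T be the receptor's total competable label, A the label in a fully retained region, and f the fraction shed. The peak share is p = A/[T(1 − f)], so the true share is A/T = p(1 − f). A treatment that changes only f therefore mimics a rearrangement.

Matching peaks cannot exclude this. At fixed shape and density, sedimentation varies as mass to the two-thirds power, so a complex retaining 90% of its mass keeps about 93% of its speed, however much label left.

Because evidence for shedding is scant, measure f for each treatment. Run every fraction and pellet on gels, and identify competable bands by mass spectrometry to distinguish receptor pieces from labeled contaminants. Sum loading-corrected receptor signals to obtain T, and take f as the proportion in shed fragments. Check T against undigested receptor, and compare the peak's bands with an unfractionated digest of purified receptor, which may label or cleave somewhat differently. Then compare A/T between treatments.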